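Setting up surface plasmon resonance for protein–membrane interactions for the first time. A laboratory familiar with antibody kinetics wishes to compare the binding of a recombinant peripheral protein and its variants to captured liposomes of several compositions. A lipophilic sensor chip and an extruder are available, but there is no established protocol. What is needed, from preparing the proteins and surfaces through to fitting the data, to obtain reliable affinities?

Plan on equilibrium analysis, because rebinding and multivalency usually make antibody-style kinetic fits misleading.

1. Gel filter the proteins into running buffer, such as 20 mM HEPES pH 7.4 and 150 mM NaCl. Clean the instrument and flush out all detergent, including your usual Tween.
2. Check a chloroform/methanol extract of each protein by thin-layer chromatography, alongside a buffer blank and lipid standards. Host lipid can survive purification and differ between variants, which might skew apparent affinities. If loads are substantial or unequal, wash all constructs on resin with CHAPS, remove the detergent, and recheck lipid and protein integrity.
3. Extrude 0.5 mM lipid 21 times through 100 nm pores. Use POPC as the reference, provided your protein doesn't bind it.
4. Clean the chip with 20 mM CHAPS, then capture liposomes at 2 to 5 µL/min to matched levels, typically several thousand RU. Put the reference upstream to limit lipid carryover.
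5. Stabilize with short 10 to 50 mM NaOH pulses. Check coverage with 0.1 mg/mL BSA, aiming for under 100 RU.
6. Inject about eight concentrations spanning 0.1 to 10 times Kd at 10 to 30 µL/min, each to a plateau. Include blanks and a repeated concentration.
7. Regenerate with NaOH or high salt. If protein remains, strip with CHAPS and recapture each cycle.
8. Subtract reference and blanks, fit plateaus to a binding isotherm, and report apparent Kd from three independent surfaces, with wild type in every session.

Compare maximum responses per captured lipid too, since composition changes site density. If curves never plateau or saturate, cross-check by liposome flotation.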